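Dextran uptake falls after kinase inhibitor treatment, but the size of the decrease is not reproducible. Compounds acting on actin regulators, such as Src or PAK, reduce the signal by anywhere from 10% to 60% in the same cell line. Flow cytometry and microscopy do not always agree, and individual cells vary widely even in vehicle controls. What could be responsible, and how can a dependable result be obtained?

The likeliest cause is variable baseline macropinocytosis, which depends strongly on confluence and serum history. Fix seeding density, serum-starve overnight, pretreat with fresh inhibitor for 30 to 60 minutes, then pulse for 20 minutes with 0.5 mg/ml 70 kDa dextran plus a defined stimulus such as EGF. Smaller dextrans also enter by other routes.

Measurement probably explains the disagreement between methods. Flow counts surface-bound dextran and dead cells, while imaging is biased by drug-induced rounding. Use ice-cold washes, a viability gate and z-stacks, and choose tetramethylrhodamine over pH-sensitive FITC.

Include 4°C background and EIPA (25 to 50 µM) controls every time. Shifting vehicle uptake implicates culture conditions, while high background implicates washing. Wide variation between cells is normal, so compare background-subtracted medians, normalised to same-day vehicle, across at least three independent experiments.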